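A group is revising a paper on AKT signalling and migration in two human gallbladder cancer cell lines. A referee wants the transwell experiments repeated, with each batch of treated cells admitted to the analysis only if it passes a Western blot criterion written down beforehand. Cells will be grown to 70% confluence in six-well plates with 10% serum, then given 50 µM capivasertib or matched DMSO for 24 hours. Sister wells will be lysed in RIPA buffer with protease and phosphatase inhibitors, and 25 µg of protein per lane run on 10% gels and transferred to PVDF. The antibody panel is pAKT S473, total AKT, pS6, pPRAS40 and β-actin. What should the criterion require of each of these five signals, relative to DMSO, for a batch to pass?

The tempting rule is that all three phosphosignals must fall while total AKT and actin hold steady. But falling pAKT is the signature of PI3K inhibitors and allosteric AKT inhibitors such as MK-2206. Capivasertib competes with ATP and holds AKT in a conformation that resists dephosphorylation, while also relieving negative feedback. S473 therefore usually rises although the kinase is inhibited, so requiring a fall would reject your good batches. Should you require a rise instead? Its size at 24 hours depends on the line, and it doesn't measure kinase output, so I wouldn't.

That leaves the downstream signals. PRAS40 T246 is a direct AKT site, and 10% serum should give you a measurable baseline. Rebound by 24 hours is unlikely to erase inhibition at 50 µM. S6 is further away and also receives ERK and nutrient inputs, so it could stay phosphorylated despite good AKT inhibition. It could also fall through stress or off-target effects at this high dose, which makes it a poor gate in either direction.

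Total AKT might shift with a day of treatment without implying failed dosing, so tight equality would exclude batches needlessly. Actin need only show that the lanes are comparable, though it can saturate at 25 µg, so quantify within the linear range.

I'm confident of the biology, while the cutoffs are my suggested conventions. Write that a batch passes if pPRAS40 T246, normalised to actin, is at least 50% below a clearly detectable matched DMSO signal, β-actin is within 25% of DMSO, and total AKT is clearly present in both lanes, with no required ratio. Record pS6 as expected to fall and pAKT S473 as expected to rise or hold steady, but state that neither determines admission.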